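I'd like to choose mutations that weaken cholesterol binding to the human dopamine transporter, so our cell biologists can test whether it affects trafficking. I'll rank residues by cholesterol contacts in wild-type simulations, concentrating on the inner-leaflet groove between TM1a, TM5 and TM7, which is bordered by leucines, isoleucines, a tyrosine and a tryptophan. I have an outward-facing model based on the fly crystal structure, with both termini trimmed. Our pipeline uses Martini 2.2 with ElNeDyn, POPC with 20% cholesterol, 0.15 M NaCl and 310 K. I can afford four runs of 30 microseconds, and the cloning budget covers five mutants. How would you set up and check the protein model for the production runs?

Your ranking depends on a small groove lined with bulky side chains, so its starting shape matters. ElNeDyn ties backbone beads to whatever coordinates you supply. If the model was relaxed without cholesterol and TM1a drifted inward, the network would preserve a narrowed site for all 120 microseconds. The fly structure has cholesterol in this groove, so it provides a suitable shape to retain.

That rigidity also prevents TM1a from swinging out, but you want contacts in the outward-facing state, so I can accept it. The trimmed termini may matter for trafficking, but they do not form the groove. Your cholesterol fraction and run length should allow repeated exchange, and four independent membranes will show whether the ranking is stable.

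The side chains worry me more. The network holds the backbone without adequately fixing which way they point, and standard Martini 2.2 lets them swing too freely. The tryptophan or tyrosine could fall into the groove or turn away from it while backbone RMSD looks excellent. All four runs could then agree on the wrong residues, which is expensive with only five mutants. This is a risk in your model, although I cannot say that it will happen.

I would therefore refine the human model with cholesterol in the crystallographic position, build the usual network from those coordinates, and add side-chain orientation dihedrals of the scFix type before production. Then remove the placed cholesterol, so that occupancy has to arise from the membrane. Cholesterol's constraints also need tighter LINCS settings, such as order eight with two iterations, to limit artificial cooling.

Before committing the budget, make one check. Run a short coarse-grained pilot and compare groove width and lining side-chain orientations with a few hundred nanoseconds of atomistic simulation mapped to beads, keeping cholesterol bound in both. Adjust the dihedrals wherever they clearly disagree, then launch the four runs. I am fairly confident this will give a useful shortlist, though less sure of its exact order, because frequent contact need not mean a large contribution to binding.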